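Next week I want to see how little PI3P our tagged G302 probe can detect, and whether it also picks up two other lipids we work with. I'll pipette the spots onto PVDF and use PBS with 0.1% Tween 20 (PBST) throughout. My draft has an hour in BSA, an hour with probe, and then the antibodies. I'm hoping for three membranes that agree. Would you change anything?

Yes, I would drop the separate BSA hour. With PI3P and G302 on PVDF in PBST, your draft gives weaker signals than 1.5 hours in probe and blocker together. Spots can fade, vary or disappear, which would make your detection limit look worse and your membranes disagree. The longer contact with probe may be part of the advantage, but the procedure to follow is the same.

Lay out 1 µL spots of each lipid at 10, 1, 0.1 and 0.01 mg/mL, and allow 30–60 minutes for drying. That day, dissolve BSA to 3% in PBST and add G302 to 2 µg/mL. Transfer all three membranes, still dry, into trays of this solution and rock them for 1.5 hours at room temperature. Do four 10-minute washes after the probe and after each one-hour antibody incubation, then take one unsaturated exposure.

PI3P serves as your positive control. Add solvent and nonbinding lipid spots, and probe a spare membrane with an unrelated protein carrying the same tag.

Report the lowest PI3P amount visible on all three membranes, and verify any unexpected partner by liposome sedimentation.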